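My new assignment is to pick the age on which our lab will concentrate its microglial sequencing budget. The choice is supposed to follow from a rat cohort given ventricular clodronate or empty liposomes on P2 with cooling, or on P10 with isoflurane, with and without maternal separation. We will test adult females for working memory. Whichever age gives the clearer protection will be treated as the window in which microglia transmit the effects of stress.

Before ranking ages, I need comparable baselines. Empty liposomes push down the amoeboid percentage of frontal microglia within a day on P2, with nothing detectable on P10. The anesthetic changes too. An apparent early window might therefore reflect what we do to newborns, though I can't assume that the shape change reaches behavior. P10 has its own difficulty, because clodronate then reduces adult female alternation without any stress.

What I most need is the separation effect in rats without liposomes. I will request saline groups at both ages and uninjected groups, each separated or normally reared, sized for interaction tests. Spare pups will give me the unbranched percentage 24 hours after saline or vehicle.

If separation does clearly more harm with empty liposomes than saline, we will deplete without liposomes. If its effect in saline rats varies with injection age, I will try a common anesthetic first, with no assurance that this will help. I am holding the sequencing money until we know whether uninjected females have the deficit.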